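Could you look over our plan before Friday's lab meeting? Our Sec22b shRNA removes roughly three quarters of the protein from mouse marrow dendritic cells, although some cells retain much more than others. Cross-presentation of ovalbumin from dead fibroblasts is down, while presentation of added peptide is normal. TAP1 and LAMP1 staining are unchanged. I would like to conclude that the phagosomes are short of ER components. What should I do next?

First co-stain Sec22b with insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Their storage endosomes can virtually disappear after this knockdown despite normal TAP1 and LAMP1, and IRAP loss by itself speeds phagosome maturation and cuts cross-presentation. Using matched, unsaturated confocal stacks of knockdown and control cells, plot each marker against Sec22b per cell. If both fall with Sec22b, measure phagosome maturation and ER protein recruitment separately before assigning a cause. Normal markers make this explanation unlikely. The evidence involves just one hairpin and does not establish causation, so include a resistant Sec22b rescue.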